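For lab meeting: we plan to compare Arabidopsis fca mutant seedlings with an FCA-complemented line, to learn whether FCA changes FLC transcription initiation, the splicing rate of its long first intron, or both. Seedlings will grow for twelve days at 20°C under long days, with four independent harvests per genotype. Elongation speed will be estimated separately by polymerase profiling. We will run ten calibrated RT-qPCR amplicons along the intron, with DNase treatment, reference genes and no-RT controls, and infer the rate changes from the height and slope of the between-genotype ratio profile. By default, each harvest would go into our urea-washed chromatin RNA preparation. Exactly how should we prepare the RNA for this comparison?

An intronic amplicon counts every recovered RNA that contains its sequence and is copied into cDNA. For nascent FLC, that abundance is the initiation rate multiplied by the time from synthesis of the segment to its removal. Upstream segments wait longer, so with elongation speed known, the profile carries information about both initiation and splicing, provided other RNAs do not contribute.

Genomic DNA is covered by DNase and the no-RT controls, and amplification differences by calibration. Mature mRNA lacks the intron. Excised intron, however, contains the same sequences, and its lifetime would be read as extra time awaiting splicing. This favours urea-washed chromatin over total RNA, since the wash retains polymerase-bound transcripts and depletes released ones, although some excised intron may remain.

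Chromatin purification does not remove RNA from the opposite strand. FLC is transcribed in antisense as COOLAIR, whose long nascent forms cross the first intron and associate with chromatin. FCA promotes proximal termination of COOLAIR, so antisense coverage of the intron differs between exactly these genotypes. With random priming, qPCR cannot distinguish the strands, and COOLAIR could change both the height and the slope of the ratio. Reference genes, no-RT controls and four harvests would all leave that bias undetected.

Each harvest should therefore go through the usual urea-washed chromatin preparation and DNase treatment, followed by reverse transcription specific to the sense strand. This means tagged primers complementary to FLC and the reference RNAs, a thermostable enzyme at elevated temperature, removal of leftover primers, and qPCR against the tag so that self-primed cDNA is excluded. One additional calibrated amplicon spanning the intron 1 to exon 2 boundary should be compared with the last internal amplicon, since an internal excess reveals excised intron that the fit must allow for. The default extraction is appropriate, but without strand selection there is a serious risk of reporting FCA's effect on COOLAIR as a change in FLC initiation or splicing.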